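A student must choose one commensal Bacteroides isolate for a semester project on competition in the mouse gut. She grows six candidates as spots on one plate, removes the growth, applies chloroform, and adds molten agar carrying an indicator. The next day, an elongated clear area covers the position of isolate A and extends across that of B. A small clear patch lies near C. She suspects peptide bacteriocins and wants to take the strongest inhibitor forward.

**1. Can she conclude that A, B, and C are all active?**

No. A poorly diffusing peptide can apparently ride across the surface with the poured agar, so one producer could explain everything. B may simply lie downstream of A, or the reverse. The patch need not be a phage plaque or come from C.

**2. How should she identify the producer?**

She should test all six on separate plates, include a producer-free control, and mark footprints and pouring directions. Recurring inhibition counts, whatever its form. Because the evidence for displacement is limited, she should vary the pouring direction between replicates. Streaks that shift accordingly support it, while matching gaps in the control suggest defective overlays.

**3. If several prove active, should the largest clearing win?**

No, because its size partly reflects how the agar flowed. To compare potency, she should place about 5 µl of each serial peptide dilution on an overlay that has already set, or titrate in broth. She needs a solvent control, since even mild acid can inhibit growth.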